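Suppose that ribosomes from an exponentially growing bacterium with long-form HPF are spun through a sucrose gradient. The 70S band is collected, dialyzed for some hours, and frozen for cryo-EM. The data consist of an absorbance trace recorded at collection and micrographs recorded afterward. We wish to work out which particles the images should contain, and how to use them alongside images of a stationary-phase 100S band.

Sedimentation barely distinguishes vacant ribosomes (V) from those carrying one HPF dimer (H), so both enter the band. Each H has a spare binding domain, which should permit H + V → 100S after collection. The possible dimer count is then the smaller of H and V, even though the trace read 70S. Hence this fraction cannot be presumed dimer-free and may supply many dimers. Because the mechanism is inferred, check by counting 30S–30S pairs (D) and monomers (M). The paired share on the grid is 2D/(2D+M). Classify those pairs alongside the stationary-phase dimers.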